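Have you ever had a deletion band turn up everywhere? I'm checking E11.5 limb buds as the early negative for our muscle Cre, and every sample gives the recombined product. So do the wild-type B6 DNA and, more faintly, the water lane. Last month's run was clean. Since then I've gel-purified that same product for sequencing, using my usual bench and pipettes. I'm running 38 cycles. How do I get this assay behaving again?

This is almost certainly carryover from the product you gel-purified. Wild-type B6 DNA cannot give a true recombined band, the water lane is positive, and 38 cycles will detect just a few molecules. The water may be fainter because genomic DNA acts as a carrier, or because your extraction reagents are contaminated too. Either way, this run tells you nothing about the limb buds.

Replacing things is quicker than finding the culprit. Discard the open water, buffer, dNTPs, polymerase mix, working primers and lysis reagents, and reorder primers if you opened the stocks with those pipettes. Clean the bench and racks with freshly diluted 10% bleach for ten minutes, then rinse with water, since ethanol won't destroy DNA. Set up somewhere that has never seen the product, using borrowed clean pipettes, filter tips and a fresh coat. Keep your usual pipettes for post-PCR work.

Before risking samples, run several water controls, a blank extraction and freshly prepared B6 DNA. Include a known recombined tissue, added last, and drop to 30 to 32 cycles. If water is positive, the reagents or setup area are still contaminated. If only the extraction blank and B6 are positive, suspect the DNA preparation. Once everything is clean, retest the old B6 DNA. A band there means your limb bud preps are suspect too, and I'd re-extract from spare tissue or new embryos, with a Cre-negative floxed littermate alongside.

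If the band persists, design a new pair with at least one primer outside the old amplicon, so that the contaminant cannot amplify. Using dUTP and uracil-DNA glycosylase helps prevent a recurrence, though it won't remove your existing product. Single-use reagent aliquots also make any future cleanup much cheaper.

If the controls come clean and the limb buds stay positive, that may be real. Pax3, Myf5 and MyoD drivers can all be active in limb muscle precursors by E11.5, so you might need an earlier stage or a nonmuscle tissue as your negative.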